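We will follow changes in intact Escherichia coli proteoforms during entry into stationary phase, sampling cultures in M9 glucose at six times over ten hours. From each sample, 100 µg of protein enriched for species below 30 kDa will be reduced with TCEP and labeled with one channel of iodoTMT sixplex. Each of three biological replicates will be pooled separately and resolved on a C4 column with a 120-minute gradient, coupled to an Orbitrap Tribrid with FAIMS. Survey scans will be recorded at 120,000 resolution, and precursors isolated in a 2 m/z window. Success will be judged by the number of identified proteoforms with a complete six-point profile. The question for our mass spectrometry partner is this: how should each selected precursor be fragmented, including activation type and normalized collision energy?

The natural starting point is a single HCD scan at a normalized energy of about 35 to 40, as for TMT peptides, so I am asking what could leave you short of complete profiles. Proteoforms without cysteine carry no label, but no fragmentation setting changes that. Coisolation can compress ratios, though FAIMS and the 2 m/z window limit it, and it does not generally empty channels. MS3 would address it at a cost in signal that intact proteins can ill afford.

What matters more is whether one energy can deliver both sequence ions and reporters. An intact protein spreads its energy over many bonds and carries only a few cysteine tags. Moderate activation tends to give large, informative fragments with the tags still attached, so a run could produce an excellent identification list with reporters too weak for six-point profiles. Energy high enough to release reporters efficiently breaks those fragments into small and internal ions that identify proteoforms poorly.

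Would stepped HCD bridge the gap? Partly, but it divides one ion population between energies and forces small reporters and large fragments into the same scan settings. ETD does not efficiently yield the standard reporters, and ion trap CID usually loses them below its low mass cutoff. Separate scans cost cycle time, but your criterion gives no credit for an identification without its profile, so that cost is worth paying.

I would therefore acquire two consecutive Orbitrap MS2 scans from each precursor. Use HCD at a normalized energy of about 80 for quantification, with a low mass range covering m/z 126 to 131, and ion trap CID at about 25 for identification, read at high resolution. I am confident about separating the scans and less sure of the exact energies, so first compare HCD at 40, 60, 80 and 100 on a little of one pool, counting precursors with all six reporters measurable.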